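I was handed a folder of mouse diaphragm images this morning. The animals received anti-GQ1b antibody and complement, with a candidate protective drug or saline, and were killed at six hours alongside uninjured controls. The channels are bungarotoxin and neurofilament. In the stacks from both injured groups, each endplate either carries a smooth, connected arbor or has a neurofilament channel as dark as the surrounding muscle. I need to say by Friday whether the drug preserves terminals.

These images arise from two labels on opposite sides of the synapse. Bungarotoxin marks muscle receptors, which stay put when the nerve is attacked, while the other channel shows whatever neurofilament remains above them.

Does remaining signal mean a preserved terminal? It would not if the filaments had broken up and stayed in place, as can happen six hours after anti-GM1. I would then have to score continuity and count the fragmented terminals as injured. In my stacks, though, endplates carry either a connected arbor or nothing, with or without the drug. Injury has cleared the stain, so an ordinary occupancy count answers the question.

I will have the files coded and outline at least 100 endplates per mouse from bungarotoxin alone. I will set one background threshold, apply it throughout, and calculate 100 × neurofilament-positive endplates / all endplates for each mouse. Uninjured animals should come out close to fully occupied. After checking that antibody deposition is similar in the injured groups, I will compare drug with saline, using one value per mouse.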